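A reproductive biologist would naturally replace a missing signal on the day it normally appears. But I read that in gland-deficient mice with a weak progesterone response, the implantation signal LIF fails on the usual day 4 and works on day 5. The uterus is simply slow to become receptive.

What I take from this is that normal timing can make an impaired system seem beyond rescue.

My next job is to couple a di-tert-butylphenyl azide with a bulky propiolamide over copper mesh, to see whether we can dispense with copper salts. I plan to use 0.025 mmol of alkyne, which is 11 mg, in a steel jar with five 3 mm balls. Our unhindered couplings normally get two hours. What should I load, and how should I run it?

I too have an encumbered case and expectations formed on unencumbered ones, so I could easily read a lag as a dead end. My bulky pair is the mutant uterus, and two hours is day 4. Stopping then would probably send me back to salts without good reason.

The match isn't exact. The mice need a later dose, whereas I need sustained milling, plus an additive that their story wouldn't suggest. Sodium ascorbate can roughly triple early yields on mesh, even though the copper is already fully reduced. Perhaps it liberates Cu(I) from surface oxide. With so few substrates behind this, I'll trust only the trend.

First I'll check the azide's stability and clear out residual sodium azide. Then I'll load the alkyne, 1.5 equivalents of azide, 5 mg ascorbate (one equivalent), 88 mg acid-rinsed mesh and about 26 µL dichloromethane. I'll reserve the whole day at 30 Hz, check conversion at 3, 6 and 8 h, and stop only when it no longer rises.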